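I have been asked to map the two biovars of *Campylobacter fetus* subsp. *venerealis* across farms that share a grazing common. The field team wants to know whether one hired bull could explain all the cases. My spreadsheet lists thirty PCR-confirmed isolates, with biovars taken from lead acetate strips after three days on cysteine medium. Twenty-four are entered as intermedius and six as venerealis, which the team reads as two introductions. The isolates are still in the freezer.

Before mapping anything, I need to know whether that second group exists. Three-day strips miss around a fifth of intermedius, so thirty intermedius isolates could produce exactly this split. I'll regrow the six and repeat the test, sealed and microaerobic at 37 °C beside an uninoculated control, reading at three and five days. That should reveal most slow producers. Since evidence for this timing is slim, I'll check whatever stays white by L-cysteine transporter PCR (714 bp for intermedius, 310 bp for venerealis). Until then, these labels cannot support two introductions.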